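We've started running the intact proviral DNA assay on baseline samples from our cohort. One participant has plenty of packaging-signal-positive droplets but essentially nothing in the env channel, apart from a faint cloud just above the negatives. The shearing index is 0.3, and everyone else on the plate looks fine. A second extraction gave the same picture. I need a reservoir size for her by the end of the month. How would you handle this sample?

I'd treat this as an env probe or primer mismatch and not report zero. A reproducible dim cloud with acceptable shearing is typical of a polymorphism.

1. Order a backup env set now, such as the secondary set from Kinloch and colleagues (2021), and run it alongside a few unaffected participants. It doesn't exclude hypermutants, so it can overestimate.

2. Meanwhile, try an annealing gradient from about 54 to 60°C. Better separation at lower temperatures supports a mismatch, but don't quantify from that run.

3. Check her subtype and sequence across the env amplicon, then order matched oligos if the backup fails.

If time runs out, report intact proviruses as not quantifiable, with packaging-signal copies per million CD4s as an upper bound. Use whichever assay works for all her timepoints, and flag the change.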